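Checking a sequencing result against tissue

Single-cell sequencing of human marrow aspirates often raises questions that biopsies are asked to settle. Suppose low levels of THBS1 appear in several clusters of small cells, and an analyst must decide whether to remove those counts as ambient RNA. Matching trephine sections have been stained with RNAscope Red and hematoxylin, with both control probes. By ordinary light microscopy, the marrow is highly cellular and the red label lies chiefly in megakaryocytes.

Discarding the counts on this evidence could erase real expression. In cellular marrow, dark nuclei with thin rims of cytoplasm can obscure sparse red dots, so transmitted light favors the largest and most heavily labeled cells.

The deposit also emits red fluorescence, and the decision should wait until the same sections have been viewed with a TRITC/Cy3 filter. Acquire both views of each field and align them. Draw boundaries on the brightfield view and tally dots on the fluorescent one, setting aside those between cells. Signal that is hazy or also green may be autofluorescence. Using identical exposures, adjust size, intensity and count criteria until less than 1% of negative-probe cells qualify.

Dots that persist in small cells under modestly stricter criteria argue against blanket removal, although markers are needed to match those cells to clusters. Their absence is informative only if the positive probe shows that RNA survived processing. Support for masking comes from qualitative mouse observations, so determine what proportion of fluorescence-positive cells brightfield overlooks in these biopsies.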